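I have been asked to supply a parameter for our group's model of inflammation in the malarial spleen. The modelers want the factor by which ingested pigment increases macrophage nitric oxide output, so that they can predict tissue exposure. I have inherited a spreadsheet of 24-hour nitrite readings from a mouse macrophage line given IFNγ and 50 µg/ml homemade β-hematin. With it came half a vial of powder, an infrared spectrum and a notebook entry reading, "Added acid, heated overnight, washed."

Every prediction will inherit my number, so I need to know what this powder is. Infrared bands appear whatever the crystal size. If the acid went in quickly without stirring, I may have aggregated nanocrystals, which can give about a threefold boost where parasite-sized crystals give twofold. That would double the extra nitric oxide attributed to pigment. I cannot rescale by surface area, because the response changes far less than size does.

I will examine the old powder and prepare a reference batch.

1. I will gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes.
2. Still stirring, I will add propionic acid dropwise over 20 minutes to about pH 4, then leave it unstirred at 70°C for 18 hours.
3. I will give it three three-hour washes in 0.1 M sodium bicarbonate, alternating with water, then alternate methanol and water three times and vacuum-dry over phosphorus pentoxide.
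4. I will require uniform 0.8–1.0 µm crystals by scanning electron microscopy and Cu Kα (031) and (131) peaks about 0.3° wide at half maximum, allowing for instrument broadening. Widths near 0.8° indicate nanocrystals. A failed reference gets remade.
5. I will test both powders at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. At 24 hours, I will divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone. Crystals alone should not raise it.

The model, however, concerns natural pigment, so simply substituting a lower number could take me further from the truth. Natural pigment carries lipids and can be more stimulatory than acid-precipitated material. The evidence for that is thin and lacks crystal measurements, so I will run the reference beside natural pigment at equal heme doses. The modelers will get the natural pigment ratio, labeled as a cell-line estimate that may not hold in the spleen.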